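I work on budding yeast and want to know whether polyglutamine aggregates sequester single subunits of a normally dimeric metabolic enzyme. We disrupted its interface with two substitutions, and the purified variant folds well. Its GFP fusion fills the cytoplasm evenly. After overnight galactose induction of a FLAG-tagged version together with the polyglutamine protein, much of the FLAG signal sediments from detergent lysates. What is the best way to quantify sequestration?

Begin by measuring how much of the FLAG variant sediments in yeast lacking the polyglutamine protein. An engineered monomer can fold well in a tube and look diffuse as a fusion, yet become insoluble when overexpressed. Human F50E/G51E SOD1 behaves this way in cultured cells. Whether your enzyme does is unknown, but if so, you would be counting its own insolubility as sequestration.

Keep the strain, FLAG tag, expression level, induction time and detergent unchanged. Include the wild-type enzyme and a known aggregating protein as standards. For each, calculate pellet signal divided by supernatant signal.

If the variant alone resembles wild type, use the increase on co-expression as your readout. If it is already high, try weaker induction and retest, though this may not help. Failing that, compare ratios with and without polyglutamine at early and late harvests. Do not subtract a fixed background, since each protein may alter the other's solubility.

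Finally, look for the variant in polyglutamine inclusions, with swapped fluorescent tags and each fusion expressed alone. Sedimenting together does not establish association.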